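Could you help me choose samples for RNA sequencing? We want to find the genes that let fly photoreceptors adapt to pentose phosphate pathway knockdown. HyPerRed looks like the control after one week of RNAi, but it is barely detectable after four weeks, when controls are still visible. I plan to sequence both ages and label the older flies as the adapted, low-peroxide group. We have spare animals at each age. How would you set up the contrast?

Hold off on that label, because weeks of disturbed redox metabolism may extinguish HyPerRed even in stressed cells. Your supposed adaptation genes could be injury genes. Evidence for such failure is slim, so check directly by adding peroxide to both genotypes at both ages. Trust an age only if both exceed sensorless background and brighten. Otherwise, record the dark samples as unmeasurable and count them by genotype. Stain four-week siblings for 4-hydroxynonenal, normalized to N-cadherin, to assess damage independently. Then model genotype, age and their interaction, and interpret the genes alongside that staining.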